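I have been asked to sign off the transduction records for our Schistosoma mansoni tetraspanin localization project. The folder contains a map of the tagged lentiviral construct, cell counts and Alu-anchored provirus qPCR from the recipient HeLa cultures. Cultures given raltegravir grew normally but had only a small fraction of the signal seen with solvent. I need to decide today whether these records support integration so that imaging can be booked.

The recipients are HeLa cells, and only the insert comes from a worm. Had they been intact schistosomula, I would expect antiretrovirals to leave the signal roughly unchanged and would rely on heated vector and junction sequences. In a human line, raltegravir is an appropriate control.

I will therefore compare the anchored signals per unit of input DNA as usual. A large fall with normal growth indicates that the signal depends on integrase. I can sign the records as supporting integration, and imaging will tell us whether the protein is expressed.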